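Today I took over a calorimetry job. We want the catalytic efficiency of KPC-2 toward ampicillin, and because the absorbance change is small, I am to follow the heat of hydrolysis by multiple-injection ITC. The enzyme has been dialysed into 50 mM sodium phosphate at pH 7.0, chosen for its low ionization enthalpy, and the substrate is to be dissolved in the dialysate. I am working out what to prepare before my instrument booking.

I need to dialyse again, into 10 mM HEPES with 150 mM NaCl at pH 7.0, and measure the reaction enthalpy there. Whatever the detector, phosphate competes for KPC-2's active site (Ki around 7 mM), so the present buffer would probably raise Km and depress kcat/Km severalfold without spoiling the fit. The size is less certain for ampicillin than for cephalothin. I will therefore run saturation curves across 10 to 100 mM of each buffer, matching pH and balancing ionic strength with NaCl. If Km climbs while kcat stays put, that buffer is competing.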